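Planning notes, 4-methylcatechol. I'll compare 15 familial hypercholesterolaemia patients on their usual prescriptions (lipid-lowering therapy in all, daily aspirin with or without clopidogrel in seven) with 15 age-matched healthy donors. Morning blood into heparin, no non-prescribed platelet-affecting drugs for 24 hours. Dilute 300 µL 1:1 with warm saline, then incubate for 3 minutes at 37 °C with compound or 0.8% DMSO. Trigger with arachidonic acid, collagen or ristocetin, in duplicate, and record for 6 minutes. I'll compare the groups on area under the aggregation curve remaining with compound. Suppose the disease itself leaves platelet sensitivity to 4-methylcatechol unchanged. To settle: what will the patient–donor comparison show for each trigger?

Consider a platelet from one of your seven aspirin users. Before it reaches the tube, its cyclooxygenase-1 has been irreversibly acetylated, and it cannot meaningfully replace the enzyme. If its owner takes clopidogrel, its P2Y12 receptors are permanently blocked too. Your 24-hour restriction leaves these prescriptions in place, and neither dilution nor three minutes of warming restores anything. It meets 4-methylcatechol already inhibited.

When arachidonic acid arrives, that platelet makes almost no thromboxane and barely aggregates, with or without compound. With collagen, it still signals through GPVI but lacks thromboxane amplification, and ADP amplification too if clopidogrel is present. With ristocetin, it still agglutinates through von Willebrand factor and GPIb, losing only the secondary activation that adds to the curve.

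This is a large effect, because it involves nearly half your patients. As a rough illustration, if compound leaves an area of 50 units in everyone else and aspirin users give 5, the patient mean is 29 against the donors' 50, with identical sensitivity. Hypercholesterolaemia may raise baseline reactivity and statins may lower it, but either shift is probably small beside cyclooxygenase blockade.

You should therefore expect less aggregation remaining in patients, falsely suggesting that the compound works better in them. The gap should be largest with arachidonic acid, unless your dose already flattens the donors' response, clear but smaller with collagen, and smallest, possibly undetectable, with ristocetin. The seven medicated patients will drive it, and their DMSO runs will already be low.

Make your main comparison between donors and the eight patients without antiplatelet drugs, expressing each result relative to that person's DMSO run, and recruit more such patients if possible. Report the seven separately, without stopping their medication. Normalising will not rescue their data, because the arachidonic acid denominator is near zero and their remaining collagen response relies on different pathways.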